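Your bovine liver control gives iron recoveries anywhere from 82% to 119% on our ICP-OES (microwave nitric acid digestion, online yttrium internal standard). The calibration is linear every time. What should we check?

Check the control's portion size and mixing first. Scatter on both sides of 100% suggests sampling or weighing error, which a linear calibration won't reveal. Mix the bottle and use the certificate's minimum mass, typically 100 to 250 mg, correcting for moisture on a separate portion.

The quickest way to locate the problem is to rerun old high and low digests together, three times each. If they stay high and low, look at preparation. If they converge or won't repeat, look at the instrument.

On the preparation side, the next suspects are sporadic iron contamination and inconsistent final volumes. Run three digestion blanks, acid-clean the vessels, avoid steel tools and dilute by weight. Digests should be clear after about 15 to 20 minutes at 180 to 200 °C. Weighing vessels before and after can flag venting.

On the instrument side, plot raw yttrium counts, which should hold within a few percent for similar solutions. Worn tubing, bubbles or poor mixing at the tee make the correction itself add error. If uncorrected iron is steadier, replace the tubing, lengthen the uptake delay or add yttrium directly to every solution. Match acid strength in the standards and compare iron at 238.204 and 259.940 nm, viewed in the same mode as yttrium.

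Aim for 90 to 110% recovery, and repeat samples from failed batches.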